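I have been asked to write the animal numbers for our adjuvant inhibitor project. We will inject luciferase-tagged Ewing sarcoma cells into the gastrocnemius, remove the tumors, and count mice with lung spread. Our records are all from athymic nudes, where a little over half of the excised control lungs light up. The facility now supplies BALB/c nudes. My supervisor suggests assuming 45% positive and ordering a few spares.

That 45% assumes the camera will still see the deposits. The fraction that glows is incidence multiplied by sensitivity, and sensitivity depends on lesion size. In BALB/c nudes I should expect almost no glowing lungs, even if 50–60% contain micrometastases. Spare mice cannot fix that, so I will make histology the primary endpoint now.

First I want about ten untreated pilot animals, ideally beside some athymic nudes, all resected at 0.8–1 cm³. A longer wait for surgery would warn me of smaller metastases. I will image and then fix every lung, however clean it looks, and read evenly spaced H&E sections for incidence, focus count and size. Doubtful foci get a human tumor marker, and negative blocks get further levels.

For 80% power at two-sided 5% significance, a histological fall from 60% to 20% takes about 23 evaluable mice per arm. A fall to 30% takes about 42, which I will request provisionally.

These expectations rest on one cell line, and other labs' results are mixed. I will check them against the pilot before ordering.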